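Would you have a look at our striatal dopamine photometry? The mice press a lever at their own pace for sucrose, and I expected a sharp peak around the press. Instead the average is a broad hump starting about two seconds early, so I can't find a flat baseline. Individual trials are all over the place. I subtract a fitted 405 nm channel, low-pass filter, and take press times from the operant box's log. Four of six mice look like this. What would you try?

My best bet is that the hump is real, since dopamine often ramps during self-paced approach. I'd check these in order:

1. Sort trial heatmaps by the preceding press interval, since neighbouring presses and rewards smear averages. Keep presses following five quiet seconds, then realign to approach onset and reward collection to see which sharpens the peak.
2. Compare early and late trials. A shifting peak suggests clock drift, so correct using shared events and record press TTLs in future.
3. Inspect both channels separately, low-passing at around 10 Hz. A matching 405 nm hump suggests movement.

You don't need a flat baseline: z-score across the session, and use event regression if presses overlap too much. Check fibre placement too, as ramps are more prominent ventrally, which could explain your other two mice.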